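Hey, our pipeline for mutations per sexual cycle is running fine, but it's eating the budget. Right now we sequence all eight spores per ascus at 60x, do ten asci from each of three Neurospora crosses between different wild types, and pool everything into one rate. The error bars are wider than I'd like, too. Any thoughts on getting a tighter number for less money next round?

Sequence more independent meioses, with one spore from each. The eight spores are four duplicate pairs, and RIP mutations arise before meiosis and are usually shared by two of the four products, so you're mostly paying to reread the same events.

1. Switch to about 30 random spores per cross, drawn from several replicate plates. This gives mutations per progeny genome, so convert your old data to per-spore means for comparison.
2. Drop to 30x, which is usually ample for haploids, and keep the parents deep. Downsample existing reads first to check that calls in repeats survive. Ninety spores would need under 40% of your current libraries and about a fifth of the sequence, while shrinking within-cross error bars by up to about 40%.
3. Estimate each cross separately, splitting RIP from other mutations. Wild strains differ in duplication content, so pooling may be inflating your spread. If differences between crosses dominate, use nine crosses of ten spores instead.
4. Assign your existing mutations to parents using flanking SNPs. A wild type can be largely RIP-deficient, as Mauriceville (FGSC 2225) is, which roughly halves its cross's average. If a parent contributes almost none, check its rid sequence, report it separately and pool only the proficient genomes.
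5. Collect at a fixed interval after shooting starts, because later spores carry more RIP.

Before ordering, resample one spore per ascus from your current data to see what precision you'd really get. If you need segregation to validate calls or detect gene conversion, keep two asci per cross and sequence one spore from each pair.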